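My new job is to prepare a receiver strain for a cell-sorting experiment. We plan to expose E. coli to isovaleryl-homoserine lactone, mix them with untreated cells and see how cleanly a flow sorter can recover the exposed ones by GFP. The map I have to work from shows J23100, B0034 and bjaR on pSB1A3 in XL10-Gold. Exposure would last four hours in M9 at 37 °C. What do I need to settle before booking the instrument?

A gate needs distance between two populations, so I should look at the construct before the detector settings. This one gives only three- to fourfold induction in bulk readings, because so much BjaR activates the reporter in untreated cells. Raising detector gain would move both populations together. The useful change is to translate less BjaR, which dims the untreated cells and brightens the treated ones. Spare capacity for making GFP might explain the brightening, but that is conjecture.

First, I will swap the activator's B0034 for B0033, keeping ATG and leaving GFP translation as it is. I expect about tenfold less background and fourfold more output, taking induction to the order of a hundredfold. A CTG start behind B0034 does much the same if that is easier to clone. Both are nominally about 1% translation, though I can't infer the real protein level from that.

Second, I will allow for an EC50, the dose giving half the maximum response, about four times higher. If we must use trace doses, I will add S107R to BjaR, bringing it down about sixfold to under 1 nM. If we can dose freely and dark negatives matter most, the alternative is wild-type BjaR with B0034 and an ACG start. That cuts the original leak about thirtyfold, but raises EC50 about twentyfold and is somewhat dimmer than B0033. I want bright positives, so I choose B0033.

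Third, I will read fluorescence and optical density at zero, working and saturating inducer, next to the original plasmid, a bjaR knockout and reporter-free cells. If the knockout glows above autofluorescence, that part needs fixing elsewhere, perhaps at the reporter promoter.

Finally, bulk averages don't tell me how wide the populations are, so I will run treated and untreated cells separately on the sorter. As long as the signal holds at our dose, I will keep B0033 and draw the gate between those populations.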